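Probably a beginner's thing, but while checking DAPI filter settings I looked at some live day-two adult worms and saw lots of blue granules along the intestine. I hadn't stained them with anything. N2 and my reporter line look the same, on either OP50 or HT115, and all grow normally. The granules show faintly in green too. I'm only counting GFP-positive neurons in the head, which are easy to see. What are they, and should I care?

They are gut granules, and they are entirely normal. These lysosome-related organelles in the intestinal cells contain anthranilic acid derivatives, made from tryptophan, which glow blue under UV light. Faint green autofluorescence is normal too. Since your head neurons are easy to see, carry on counting as you are.

Keep the DAPI illumination off while scoring, because UV harms live worms. If you ever doubt a dim green spot, look at an N2 of the same age with the same settings, since anything visible there isn't GFP.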